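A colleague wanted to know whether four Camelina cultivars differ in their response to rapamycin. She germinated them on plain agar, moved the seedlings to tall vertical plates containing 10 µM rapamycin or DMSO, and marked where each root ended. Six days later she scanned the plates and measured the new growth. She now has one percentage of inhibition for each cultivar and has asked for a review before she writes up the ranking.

The ranking needs a time course behind it. On agar, inhibition by this much rapamycin can disappear within a day or two, possibly because the drug precipitates. A six-day total then consists mostly of recovered growth. An effect lasting two days out of six looks about a third of its real size, and cultivar differences shrink with it. The evidence for fading is limited and comes from wild-type Arabidopsis, so she should check Camelina as follows.

1. Pour fresh plates and store them in darkness. Keep the solvent equal throughout, for example 0.1% DMSO, and give each cultivar replicate drug and control plates.
2. Mark every root tip on the back of the plate at transfer and every 24 hours for six days, looking for precipitate each time. This is the change that matters most.
3. Scan with a ruler at the end and trace the root between successive marks.
4. For each cultivar and day, calculate R = mean treated increment / mean control increment. Cumulative lengths would carry early inhibition forward and hide recovery.
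5. Plot R against day, with uncertainty estimated from replicate plates.
6. Choose one window for all cultivars, ideally from a pilot. If R climbs towards 1, use the early interval, probably the first two days, and report recovery time separately. If inhibition holds steady, her totals are adequate.
7. Test the cultivar-by-treatment interaction on log growth in that window, accounting for plate, and show the full curves.

She should also include AZD-8055, a stable inhibitor of the same target, TOR. Recovery on rapamycin alone would suggest a problem with the compound and should not be called resistance. Adding more rapamycin may only add precipitate. To claim that the cultivars differ in TOR sensitivity, she should run roughly 0.03–10 µM AZD-8055 and compare the concentrations that halve growth.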